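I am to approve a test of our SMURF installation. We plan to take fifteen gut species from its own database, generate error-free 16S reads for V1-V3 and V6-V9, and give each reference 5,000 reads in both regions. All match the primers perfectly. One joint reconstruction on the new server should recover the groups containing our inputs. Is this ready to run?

I notice that the fit takes equal contributions across regions for granted, and a false premise distorts whatever gets estimated. Flavin radicals are undercounted that way when a fit uses a protein's solo spectrum although a partner has dimmed it.

With real amplicons, PCR bias creates regional surpluses that the joint fit can explain with extra references, and miscalled bases attract more. A species may then be better resolved by one region.

But that requires uneven yields or faulty reads. Ours will be balanced and exact by construction, so the model's premise is true and there is no surplus to explain. I'll approve the joint run as written.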